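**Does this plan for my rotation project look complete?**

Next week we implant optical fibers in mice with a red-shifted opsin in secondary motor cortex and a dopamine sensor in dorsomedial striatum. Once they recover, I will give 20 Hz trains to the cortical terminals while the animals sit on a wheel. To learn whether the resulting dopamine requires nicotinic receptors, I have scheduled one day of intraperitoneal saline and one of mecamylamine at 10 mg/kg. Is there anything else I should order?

**Accepted answer:** Order optofluid cannulas, which add a drug channel to the fiber, and implant those instead. Your injections risk a false negative. That dose cuts visually evoked dopamine substantially but may do nothing to the response to terminal stimulation, and peripheral effects limit going higher.

Between two recordings, pump 0.6 µL of mecamylamine (2 µg/µL) into the recording site over 10 minutes. Give each mouse matching saline on another day, and compare the percentage of the peak remaining. Expect somewhat under half to survive the drug, though these settings have had only limited testing.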